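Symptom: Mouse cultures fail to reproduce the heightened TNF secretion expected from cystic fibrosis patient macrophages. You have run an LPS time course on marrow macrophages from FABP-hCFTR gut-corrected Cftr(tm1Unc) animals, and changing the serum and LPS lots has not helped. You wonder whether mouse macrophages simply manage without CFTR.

Do not infer a species difference yet. Macrophages of this strain make human CFTR from the transgene intended to rescue the gut, so an ordinary response cannot show that they manage without it. Compensation is plausible, though unconfirmed. Rerun the time course using knockouts that carry no rescue construct, alongside wild-type littermates. Establish deficiency in the very cultures you stimulate by testing for both mouse and human transcripts and using an antibody against both species' CFTR. A mouse-only test can come back negative while the human product is present.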